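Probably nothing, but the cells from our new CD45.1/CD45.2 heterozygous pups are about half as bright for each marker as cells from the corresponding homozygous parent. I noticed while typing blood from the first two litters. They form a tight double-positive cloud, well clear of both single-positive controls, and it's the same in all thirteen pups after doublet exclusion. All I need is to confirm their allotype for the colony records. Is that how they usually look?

Yes, that's exactly how they usually look. CD45.1 and CD45.2 are codominant alleles, so heterozygous cells carry about the same total CD45, split between the two forms. Each antibody therefore gives roughly half the signal seen in the corresponding homozygote.

A tight double-positive population after doublet exclusion, clear of both controls, confirms the allotype, and every pup from that cross should be heterozygous. You can record all thirteen as CD45.1/CD45.2 without further testing.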